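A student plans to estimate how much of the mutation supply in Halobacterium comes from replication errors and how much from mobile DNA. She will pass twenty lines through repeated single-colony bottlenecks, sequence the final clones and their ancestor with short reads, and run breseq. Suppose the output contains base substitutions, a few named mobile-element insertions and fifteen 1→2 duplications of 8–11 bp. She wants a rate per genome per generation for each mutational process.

**Question 1. The usual approach assigns short duplications to slippage, which can inflate that rate and understate transposition. Why?**

Many insertion sequences copy a short target when they insert. In Halobacterium, breseq can report only that duplication even though a kilobase or more of DNA has been added. Each such event would be taken from the transposition count and added to the slippage count. Real slippage duplications also occur, and their share of these calls is unknown, so a fixed correction factor will not do.

**Question 2. How should she establish what the fifteen calls are?**

She should exclude any found in the resequenced ancestor and treat the remainder as probable insertions. For each locus, she designs flanking primers 19–22 bases long with 40–60% GC. She rejects primers with dimers, substantial secondary structure, single-base runs longer than 3, or more than 13 bp of off-target identity by BLAST.

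She then sets up 50 μl PCRs with AmpliTaq Gold 360 Master Mix and GC enhancer, following the package insert, and sizes 10 μl of each on 1% agarose. A product about a kilobase or more above the reference prediction indicates an insertion. Finally, she purifies and Sanger-sequences the products to identify each element and its flanking repeat, or to read a simple duplication directly. Inserts of several kilobases may be only partly resolved.

**Question 3. Which counts belong in the rates?**

For each process, the rate is the number of independent events divided by the generations summed over all lines. With twenty lines of g generations each, that is events/(20 × g). She should add the newly identified elements to the named insertions, list calls awaiting resolution separately as probable insertions, and count a flagged call toward slippage only when its sequence shows two adjacent copies with nothing between them.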